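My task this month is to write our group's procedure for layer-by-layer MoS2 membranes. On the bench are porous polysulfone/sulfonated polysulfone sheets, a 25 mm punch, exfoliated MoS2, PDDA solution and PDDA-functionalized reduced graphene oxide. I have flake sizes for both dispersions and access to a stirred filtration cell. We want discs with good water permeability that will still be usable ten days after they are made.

Most people would start by keeping the discs wet from first dip to final test, since drying restacks MoS2 and collapses support pores. The trouble is that electrostatic attraction may not secure the new coating, which can end up floating in the jar as a brown skin. A little drying guards against this, perhaps by tightening contact with the support.

1. I will choose the functionalized graphene oxide, checking that its flakes match the MoS2 in size. Free PDDA seems to leave aggregates that restack and loose regions that swell in salt.
2. I will alternate polycation and MoS2, each for about 15 minutes at 0.5 g/L and pH 7, rinsing after every layer. I will stop at nine bilayers, because delamination sets in past roughly twelve.
3. After the last rinse, I will dry the discs at 60 °C for 10 minutes. This is the step that matters most. They must not dry completely, or the support will lose its permeability.
4. Only then will they go into storage water.
5. I will immerse undried discs as well and inspect both sets for shed film and exposed support. The adhesion evidence is visual and covers one support and one drying condition, so I will settle on the gentlest treatment that keeps our film on.
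6. I will measure volume/(area × time × pressure) for coated and bare discs, each with and without drying. I anticipate a drop of around a fifth for coated discs, nearly all due to the support. A loss larger than the bare support's would point to restacking.
7. I will measure steady-state polyethylene glycol rejection at the start and on day ten, because a damaged disc can have splendid flux. If a disc fades or leaks, I will look for detachment before considering oxidation.

The procedure will exclude spacer-free, vacuum-filtered MoS2, which restacks irreversibly on drying.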